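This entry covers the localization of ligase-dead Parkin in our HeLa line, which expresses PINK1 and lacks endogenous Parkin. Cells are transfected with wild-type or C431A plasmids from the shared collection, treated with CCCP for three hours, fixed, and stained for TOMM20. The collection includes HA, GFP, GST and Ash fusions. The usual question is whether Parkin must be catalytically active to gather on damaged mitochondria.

1. Look up the tag's oligomeric state first, because it can reverse the answer. Expect HA- or GFP-C431A to recruit poorly without ubiquitination feedback. Expect dimeric GST-C431A and oligomeric Ash-C431A to accumulate, probably because each molecule docked on phospho-ubiquitin brings others along.
2. Judge the need for catalysis with HA or monomeric GFP, since self-association bypasses that need.
3. Run wild type and C431A with both classes of tag. Wild type translocates either way, so it cannot expose rescue by itself.
4. Include GST-C431A carrying A320R. This disrupts phospho-ubiquitin binding and should abolish the rescued signal.
5. Score over 100 cells per condition in each of three experiments, with vehicle controls to reveal baseline clustering.
6. Report the tag with every result. Rescue is known from overexpression in one cell line and does not establish normal kinetics or mitophagy.
7. To see E2 partners, use the effect deliberately. Coexpress Ash-C431A with an E2 fused to tetrameric Azami-Green, because multivalent binding holds fleeting contacts together as foci.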